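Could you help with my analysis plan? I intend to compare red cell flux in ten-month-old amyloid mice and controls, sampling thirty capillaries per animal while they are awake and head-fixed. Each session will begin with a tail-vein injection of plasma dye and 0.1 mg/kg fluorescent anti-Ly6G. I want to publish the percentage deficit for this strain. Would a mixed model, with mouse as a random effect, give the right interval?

It handles the clustering, but first consider that all your readings follow a label binding to working cells. A shared reagent cancels only if both groups respond alike. In endothelial cultures, an antibody used to mark secreted protein does little alone, yet greatly increases fusion between secretory granules when actin is disrupted, probably because trapped cargo stalls membrane retrieval.

Your genotype could likewise decide what the label does, though the known effect here narrows the gap. Amyloid mice have many stalled neutrophils and controls have few. Even your non-depleting dose of anti-Ly6G can raise flow in the former alone, probably by weakening adhesion. You could get a tidy interval around a partly rescued value.

Not every lab finds this, so test it. Give the plasma dye alone, and record flux and stalls, which appear as stationary shadows. Fit your mixed model to those data for the published deficit. Then add antibody, giving some mice of each genotype isotype control instead, and revisit the same capillaries over your usual session length. Test whether the antibody-evoked change depends on genotype, and report later stall counts as possibly too low.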